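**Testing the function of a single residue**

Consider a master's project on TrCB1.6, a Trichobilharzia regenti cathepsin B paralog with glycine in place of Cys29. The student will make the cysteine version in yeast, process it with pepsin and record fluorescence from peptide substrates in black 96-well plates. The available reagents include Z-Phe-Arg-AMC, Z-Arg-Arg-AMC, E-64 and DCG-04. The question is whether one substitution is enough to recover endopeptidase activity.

Three familiar signs of cathepsin B would mislead this student. Restored TrCB1.6 does not cleave Z-Arg-Arg-AMC, gives no DCG-04 signal and retains approximately one third of its activity at 100 µM E-64. Nevertheless, it hydrolyzes Z-Phe-Arg-AMC and several proteins.

The sound test compares it with the inactive parent. Treat both with immobilized pepsin, at 1 U per 3.3 µg protein, pH 4 and room temperature, beside a pepsin-only mock. Sample early to locate the activity peak, which comes within five minutes, and stop with 10 µM pepstatin A. Follow 70 nM enzyme with 25 µM Z-Phe-Arg-AMC and 2 mM DTT for 30 minutes near pH 6. The mutant is unstable, and reading it at once is the first thing to try against fading activity.

Inhibition belongs on a second plate. Preincubate 30 nM enzyme for 15 minutes with vehicle or 0.01 to 100 µM E-64, so that all wells age equally.

When the first plate shows cleavage by the mutant and only background from both controls, the student should conclude that the substitution is sufficient.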